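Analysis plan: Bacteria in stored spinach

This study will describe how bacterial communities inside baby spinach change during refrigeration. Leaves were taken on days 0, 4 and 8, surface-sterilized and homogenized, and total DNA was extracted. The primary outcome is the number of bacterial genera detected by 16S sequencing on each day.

A quick count could make fresh leaves look genus-poor simply because spinach organelle reads crowded bacteria out. We will first pilot chloroplast-discriminating V5–V7 primers, removing the longer mitochondrial product by size, and classify the sequences. This check is essential because the approach nearly eliminates host in some laboratories yet leaves it dominant elsewhere.

Should host reads stay abundant, the first PCR will receive non-extendable, 3′ C3-spacer oligos matching spinach's chloroplast rRNA gene, mitochondrial rRNA gene or both, as the pilot indicates. After resequencing confirms enrichment, we will compare days at equal bacterial depth.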